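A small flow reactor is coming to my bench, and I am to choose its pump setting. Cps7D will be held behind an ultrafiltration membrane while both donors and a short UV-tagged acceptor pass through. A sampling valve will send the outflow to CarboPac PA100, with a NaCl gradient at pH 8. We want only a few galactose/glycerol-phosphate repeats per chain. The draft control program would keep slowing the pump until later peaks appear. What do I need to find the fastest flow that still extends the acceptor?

I need a readout that responds to the first few repeats, and this valve feeds one that barely does. The reactor is new, but the acceptor, repeat and separation are the same as in a tube reaction. Galactose moves a short tagged acceptor earlier, glycerol-phosphate moves it later, and the two roughly cancel. At least five complete repeats can go on with little change in retention. Longer polymers do elute later, so the program could slow the pump straight past the products I want. The length at which later elution begins isn't defined, which leaves me no offset to build in.

I will choose the setting by PAGE, which separates by size and charge and clearly shows these extensions.

1. I will switch off the automatic adjustment and pick four fixed flow rates.

2. Before any acceptor enters the reactor, I will feed it donors alone and collect outflow at each rate. These are my no-acceptor controls. Untagged polymer made from scratch also stains, so I need them to interpret any new band.

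3. I will flush the reactor and repeat the series with acceptor, letting the outflow settle at each rate before collecting.

4. As a starting load, I will mix 10 µl of each sample with 10 µl of 2 M sucrose.

5. I will run each sample on a 25% gel beside its matching control and unreacted acceptor, then stain with Alcian blue/silver.

6. I will mark a rate as productive when it gives products missing from both comparison lanes. My notes will say "extended" without a repeat number, because the gel's resolution at one to five repeats isn't established.

The online column can serve later for single-transfer runs and long polymers. For this job I will fix the pump at the fastest rate that gives clear acceptor-dependent products on the gel.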